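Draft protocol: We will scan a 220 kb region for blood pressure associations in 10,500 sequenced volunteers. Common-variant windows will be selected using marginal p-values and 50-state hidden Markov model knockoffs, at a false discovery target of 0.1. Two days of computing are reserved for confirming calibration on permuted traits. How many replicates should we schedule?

Comments: Replication depends on what could fail. Here artificial references are used to judge scores that include spillover from correlated causes. References that receive too little spillover make innocent candidates look important. Your knockoffs probably give null windows that advantage, yet permutation erases all the signal that could spill. Any number of permutations could therefore approve an inflated list.

This generator can exceed its target with marginal scores, for common as well as rare variants, despite 50 states. Sequential regression maintains it under matching simulated conditions. Spend the two days validating generator and score together:

1. Generate five sequential regression knockoff sets jointly.
2. Simulate several hundred traits on your genotypes, with known causal variants and realistic effects.
3. Run the complete pipeline on each.
4. Average the fraction of selected windows lacking a causal variant, scoring empty selections as zero, and require 0.1 or less.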